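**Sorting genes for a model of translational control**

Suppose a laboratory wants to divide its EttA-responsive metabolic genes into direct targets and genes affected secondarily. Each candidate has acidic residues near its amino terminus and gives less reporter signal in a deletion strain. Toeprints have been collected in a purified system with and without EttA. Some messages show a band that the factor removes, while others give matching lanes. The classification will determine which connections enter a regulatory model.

Labelling every message with matching lanes as indirect could remove true targets from the model. A toeprint requires a ribosome that is still bound. Where an acidic nascent chain destabilises the complex, the ribosome probably departs, so failure and successful rescue can look the same.

The unresolved messages should be retested with EttA-EQ2. Replacement of its two catalytic Walker B glutamates by glutamine lets this protein enter an empty E site but prevents the ATP hydrolysis needed for release. Although it arrests some ribosomes at initiation, others can travel to the motif and be held there.

1. Purify wild-type EttA and EQ2. Repress the growth-arresting mutant until induction.
2. Pair each native template with one encoding asparagine or glutamine at the acidic positions.
3. Translate both with buffer, wild-type protein or EQ2, initially using 5 µM protein. Titrate EQ2 downward if only the start band appears.
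4. Add sequencing ladders, ribosome-free controls and an initiation marker, either thiostrepton or retapamulin, for each template.
5. Assign each P-site codon about 15–16 nucleotides upstream of its band.

The decisive comparison is between the two templates under identical treatment. EQ2 is itself an inhibitor, so an internal band counts only when neutralisation eliminates it.

A specific band seen with buffer and cleared by wild-type EttA indicates a rescued stable stall, which needs no trapping. One absent with buffer but revealed by EQ2 supports direct action on an unstable complex, even if wild-type EttA leaves a weak band there. Messages showing neither should remain unassigned.

Before entering a target in the model, test reporter point mutants, as the mapped codon may only neighbour the responsible residue. Trapping rests on qualitative evidence from few templates and needs validation for other factors. It also cannot establish drop-off, which requires an independent measurement such as released peptidyl-tRNA.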